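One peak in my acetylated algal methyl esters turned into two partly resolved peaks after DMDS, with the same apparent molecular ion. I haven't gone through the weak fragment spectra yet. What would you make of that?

If the molecular ion is 94 above the starting ester, my bet is diastereomers of one compound, provided that chain carries an acetoxy group. DMDS adds to either face of the double bond, and the existing stereocentre makes the two products separable.

If it is 12 below, suspect an allylic acetate. These mainly exchange acetate for methylthio at either end of the allylic unit, so one compound gives two isomers. In that case, hydrogenate an untreated portion to locate the oxygen.

Average and background-subtract the spectra on the outer flank of each peak, then plot the main cleavage ions. For normal adducts, the same pair in both peaks means one bond position. Different pairs, typically shifted by 14 or 28 in opposite directions, mean positional isomers that previously coeluted. Look 60 lower too, since acetoxy fragments readily lose acetic acid. If the signals are too weak, rerun more concentrated or with SIM.

A coeluting cis/trans pair would also give matching spectra, and is the better explanation for a match if there is no acetoxy group. Check that by running the original esters on a polar column.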